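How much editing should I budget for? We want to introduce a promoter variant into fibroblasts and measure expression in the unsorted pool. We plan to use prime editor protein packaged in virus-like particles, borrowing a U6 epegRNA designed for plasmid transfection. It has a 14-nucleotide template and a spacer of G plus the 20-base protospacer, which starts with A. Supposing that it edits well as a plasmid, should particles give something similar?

Best answer: You are moving a design from continuous production to a single pulse. Steady resupply can hide an inefficient part, because the cell gets many more attempts. A pulse that soon decays offers no such cover, so success in the first setting is a weak forecast for the second.

The part I would question is your 21-nucleotide spacer. Plasmid experiments often tolerate its leading G, but in particles the guide tends to be limiting, and the overhang probably reduces its loading into the editor. Expect editing to err low. In an unsorted pool, unedited cells would then dilute any change in expression, and an active variant could look inert.

I can't give you a percentage, but at some targets this design edits only a third to a fifth as well as a 20-nucleotide spacer. Few sites have been examined, and sequence matters. Rebuild with the native 20-mer starting at A, and preferably also with G followed by positions 2–20. Run replicated dose series beside your existing guide, matching particle numbers. After about three days, count indel-free correct edits over all aligned reads, and choose your spacer from doses below the plateau.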